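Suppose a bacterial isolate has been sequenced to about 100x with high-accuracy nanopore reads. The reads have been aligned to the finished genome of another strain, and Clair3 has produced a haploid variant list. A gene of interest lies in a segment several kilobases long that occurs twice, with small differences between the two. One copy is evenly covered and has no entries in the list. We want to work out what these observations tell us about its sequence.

An aligner places a read where it scores best, which need not be where it originated. The procedure follows from that.

A read lying wholly inside a repeat is placed using only the sites that distinguish the reference copies. Dense variation in the isolate can alter those sites and tip the choice. So first locate the repeats: align the reference to itself with `nucmer --maxmatch --nosimplify`, list matches with `show-coords -rTH -I 60`, remove each region's match to itself and merge the intervals. Then flag those exceeding background variation in 100 bp windows, counting uncalled pileup differences too.

Now take a real SNP covered by n correctly placed reads and m stray reads carrying the reference base. Ignoring sequencing error:

depth = n + m

true allele fraction = n / (n + m)

If arrivals balance departures, depth stays normal. Yet as m approaches n, the fraction falls towards one half, and a caller expecting one allele may report nothing. Sequencing more of the same library scales both terms and leaves the fraction unchanged.

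We must therefore examine base counts throughout every copy. Identity predicts nearly pure reference support. Misplacement predicts mixtures above single-copy noise, often involving the other copy's base. Dilution varies by site, so correct calls nearby prove nothing.

Most alternative callers stumble on the same mixture. Rerun with Medaka and the matching basecaller model, because it can recover such sites, though support for this is limited.

The decisive move is to bring m to zero. Keep reads reaching well into unique flanks, ideally both, and count how many there are, or assemble across the copy de novo. This remedy is reasoned rather than benchmarked, so verify that the mixtures disappear before comparing each consensus with the reference. Surviving mixtures suggest extra copies or a mixed culture.

Only such copy-specific evidence establishes identity. Without it, the conclusion is that no variants were called and the sequence is unresolved.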